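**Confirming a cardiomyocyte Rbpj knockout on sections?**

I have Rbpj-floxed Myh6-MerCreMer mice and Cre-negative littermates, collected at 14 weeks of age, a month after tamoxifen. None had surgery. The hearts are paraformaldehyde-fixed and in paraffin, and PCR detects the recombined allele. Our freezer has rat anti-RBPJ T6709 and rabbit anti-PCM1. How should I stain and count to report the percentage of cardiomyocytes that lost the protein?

**Best answer**

Order a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4. In sections, T6709 tracks Notch activation and leaves resting adult heart nearly blank, although RBPJ is there. Your littermates would resemble knockouts, and counting negative nuclei would exaggerate deletion. Don't count on amplification to rescue it.

Heat-retrieve at pH 9, block in 5% BSA, and incubate overnight at 4°C with D10A4, starting at 1:300. Replace your PCM1 antibody with mouse anti-α-actinin, since two rabbit primaries would need direct conjugation or validated sequential staining. Apply fluorescent secondaries for one hour at room temperature, adding wheat germ agglutinin and DAPI to assign nuclei.

Keep the dilution that best separates the genotypes, then score cardiomyocyte nuclei:

Protein loss = 1 − (positive fraction in knockouts ÷ positive fraction in controls).

Multiply by 100 for your percentage. Controls should have clear nuclear signal, and non-myocytes should stay positive in knockouts.

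Labs report mixed results with these clones, so try both on adjacent control sections before staining the whole cohort.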